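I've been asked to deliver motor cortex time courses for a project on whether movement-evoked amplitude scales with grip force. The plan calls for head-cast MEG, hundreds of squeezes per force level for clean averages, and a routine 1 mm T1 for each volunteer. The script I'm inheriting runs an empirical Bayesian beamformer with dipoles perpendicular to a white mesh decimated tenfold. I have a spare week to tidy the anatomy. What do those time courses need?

Every amplitude I hand over will depend on the lead fields, so I should settle the dipole directions first. My instinct is to spend the week recovering normals from the dense mesh or averaging them locally. On the white surface, with data like these, that buys no meaningful improvement in fit. Aiming each dipole at its pial partner improves fit for nearly everyone, perhaps by following the cortical columns more closely.

So I need those link vectors, and above all I need the vertices to stay paired. I'll start from corresponding surfaces, delete pial vertices until about 30,000 remain, and carry the surviving indices and triangles over to the white mesh. I must check that the script doesn't decimate each surface on its own, which would scramble the partners.

Each source stays at its white position w and points along (p − w)/‖p − w‖, with p its pial partner. I'll describe this to the team as a better-fitting model, without promising truer locations. The week goes to building links, recomputing lead fields and then extracting the time courses.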